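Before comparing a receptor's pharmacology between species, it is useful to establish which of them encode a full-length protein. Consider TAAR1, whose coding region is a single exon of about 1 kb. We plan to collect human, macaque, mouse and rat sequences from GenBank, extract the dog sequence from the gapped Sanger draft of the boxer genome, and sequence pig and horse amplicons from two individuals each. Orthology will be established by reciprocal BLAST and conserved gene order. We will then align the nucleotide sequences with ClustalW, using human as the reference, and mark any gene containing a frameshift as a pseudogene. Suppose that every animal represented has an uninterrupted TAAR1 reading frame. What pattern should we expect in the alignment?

The readout responds to gaps in aligned sequence: an insertion or deletion whose length is not a multiple of three is scored as a frameshift. If no animal carries one, such a gap could come only from an incorrect sequence or an incorrect alignment.

The draft dog sequence is the obvious candidate for error, since one missing or extra base would make an intact gene look broken. However, the boxer assembly was built from several-fold Sanger coverage, and a single-copy, 1 kb exon should be spanned by overlapping reads. At a rough indel error rate of one per 10,000 to 100,000 bases, the chance of a false frameshift is about one to ten percent, and probably nearer the low end away from contig edges. Assembly gaps would usually be recognisable as runs of Ns or missing sequence.

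ClustalW could also create the signal, because nucleotide alignment ignores codons and may split a three-base gap into nearby gaps of one and two bases. These orthologues are similar in length and roughly 75 percent or more identical, so the alignment is well constrained. Any awkward gaps should lie mainly near the variable ends, and translating each ungapped sequence would immediately show that its frame is intact.

The expected pattern is therefore a collinear alignment across all seven species, with many substitutions, a few whole-codon gaps and some variation at the termini. There should be no lasting frame displacement or premature stop, and no gene should be marked as a pseudogene. Outside this supposition, dog TAAR1 is generally regarded as a true pseudogene, so a frameshift in the actual dog sequence should be checked against the raw reads or a fresh amplicon instead of being dismissed as draft error.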